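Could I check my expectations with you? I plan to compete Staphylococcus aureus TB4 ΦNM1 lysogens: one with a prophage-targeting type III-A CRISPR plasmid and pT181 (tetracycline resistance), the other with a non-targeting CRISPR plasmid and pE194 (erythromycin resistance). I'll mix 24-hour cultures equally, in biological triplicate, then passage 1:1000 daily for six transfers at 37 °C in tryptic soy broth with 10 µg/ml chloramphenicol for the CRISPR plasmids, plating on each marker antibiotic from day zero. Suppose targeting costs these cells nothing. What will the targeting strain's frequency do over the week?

If this competition misled you despite an even starting mix and agreeing triplicates, the likeliest culprit would be the markers. Targeting always travels with pT181, so any difference in plasmid burden would repeat in every flask and look like an effect of CRISPR. Day-zero plating checks the starting ratio but cannot reveal that.

Each 1:1000 transfer allows about ten generations, giving about sixty overall. A burden difference of 0.5% per generation would move a 50% share to roughly 43% or 57%, while falling to 10% would take nearly 4%. Both markers are small, native staphylococcal plasmids of around 4 kb, and their resistance genes are inducible, with neither inducer in your broth. Only the difference between two probably small costs matters, so modest drift is plausible, but I would not expect either strain to take over.

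The other hidden step is marker loss, since chloramphenicol maintains only the CRISPR plasmids and a cell that drops its marker vanishes from your counts. Replication of pE194 is temperature sensitive, so its loss would inflate the targeting strain's apparent share. However, curing it normally takes temperatures above 40 °C, and a multicopy plasmid in S. aureus at 37 °C should be largely retained. You can check by comparing the summed tetracycline and erythromycin counts with those on chloramphenicol alone.

If targeting costs nothing, I expect the targeting strain to stay near its starting frequency of about 50% through all six transfers, perhaps wandering by roughly ten percentage points. A steady fall to a few percent would be hard to blame on these markers. If you see a shallow trend and want to interpret it, swap the markers or compete two non-targeting strains carrying them before attributing it to CRISPR.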